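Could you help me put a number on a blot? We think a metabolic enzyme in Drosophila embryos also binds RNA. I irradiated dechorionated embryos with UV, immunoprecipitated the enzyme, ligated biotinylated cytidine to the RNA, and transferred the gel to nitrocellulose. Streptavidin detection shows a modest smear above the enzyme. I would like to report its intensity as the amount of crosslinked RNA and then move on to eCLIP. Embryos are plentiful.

First find out how much of that smear needs UV. Nitrocellulose enriches for crosslinked RNA, but some products also hold RNA that was never crosslinked. Allow for roughly a tenth of the signal, occasionally a fifth or more. Those estimates rest on few products, so measure your own.

Divide an embryo collection equally and irradiate only half. Process both halves identically and blot them side by side on your intended library membrane. At one unsaturated exposure, measure the region you would excise and subtract local background. Divide the irradiated value by the unirradiated value. The reciprocal approximates the UV-independent share, which you should report alongside the intensity.

As a loose guide, follow up any ratio under five by splitting samples across two products. A control smear that fades on the second implicates the membrane. Two faint lanes suggest poor crosslinking or recovery.

Check input libraries for foreign sequences separately, since a membrane with little RNA of its own can retain more of yours. Before abandoning a product, sequence from both. If enrichment over size-matched input agrees between products as well as between replicates, retention is probably harmless.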